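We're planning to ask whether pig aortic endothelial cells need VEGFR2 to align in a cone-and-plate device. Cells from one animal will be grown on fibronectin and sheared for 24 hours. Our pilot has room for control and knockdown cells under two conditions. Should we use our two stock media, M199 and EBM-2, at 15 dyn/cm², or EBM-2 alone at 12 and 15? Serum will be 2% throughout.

Your second design varies the stimulus while holding the cells' surroundings constant. If those surroundings make a protein unnecessary, the same negative can turn up at each setting and look like independent confirmation. Two normal-looking knockdowns in EBM-2 could thus convince you that pig cells have no use for VEGFR2 in alignment, when you've sampled only one medium.

There is a specific reason to suspect this. In HUVECs at 12–15 dyn/cm², VEGFR2 knockdown leaves alignment and elongation intact in EBM-2 with 2% serum, although the receptor still becomes phosphorylated under flow. It suppresses both in M199, even without growth supplements. That observation is unexplained, comes from one laboratory, and hasn't been established for your species.

Take the two-medium design. Change media four hours before shear, keep the serum lot the same, and confirm depletion in each. If you can fit it in, add Tie-2 knockdown, which works as a positive control in both media in HUVECs. Test the medium-by-knockdown interaction directly. If pig cells behave similarly, the gap between control and knockdown should open only in M199.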